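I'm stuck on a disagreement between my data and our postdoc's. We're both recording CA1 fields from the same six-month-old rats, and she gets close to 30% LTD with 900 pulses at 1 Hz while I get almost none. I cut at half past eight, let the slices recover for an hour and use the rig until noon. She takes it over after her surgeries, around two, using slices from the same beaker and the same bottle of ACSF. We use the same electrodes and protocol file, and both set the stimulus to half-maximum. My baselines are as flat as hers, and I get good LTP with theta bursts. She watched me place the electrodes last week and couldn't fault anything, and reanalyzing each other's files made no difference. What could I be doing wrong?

Probably nothing. The clearest difference is that your slices are about one to three hours old, while hers have rested for more than five. My best bet is recovery time, because in adult rat CA1, 1 Hz LTD can be absent for the first three hours after dissection and only approach full size after about five. The reason is uncertain, and flat baselines and good LTP don't guarantee that a slice is ready for LTD.

These are the possibilities I would consider, in order:

- Your slices need longer to recover. If so, hold them in carbogenated ACSF at 28 to 30 °C, and both start the train five to seven hours after dissection, which for you means half past one to half past three. The timing may vary with bath temperature and calcium, so check that LTD has leveled off by then.
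- The rig or ACSF changes during the day. The bath may be cooler in the morning, or the bottle may warm up, equilibrate with carbogen or lose calcium to precipitation. Measure temperature beside the slice, pH and flow in both sessions. Prewarm and gas the ACSF, and run the rig for 30 minutes before starting.
- Time of day matters in itself. Slices can retain circadian differences in plasticity, and your schedule ties clock time to slice age. If this is the cause, fix both cutting and recording times relative to lights-on.

The quickest test is to swap shifts for three or four rats, or record both sessions yourself. If you get LTD in the afternoon and she loses it in the morning, your technique is cleared. Then cut at about half past twelve and record at two, with the rig running since morning. Poor LTD in those fresh slices points to recovery time, while good LTD points to the rig or the clock.

If the difference follows the person instead, compare absolute fEPSP sizes and which slices you each pick, since dorsal and ventral slices differ in plasticity. Should you need to keep mornings, use them for LTP or try 900 paired pulses at 1 Hz with a 50 ms interval, which is often more reliable in adults, though it can recruit mGluRs and may also need longer recovery. Meanwhile, plot your existing results against time since cutting, and avoid pooling the two datasets.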